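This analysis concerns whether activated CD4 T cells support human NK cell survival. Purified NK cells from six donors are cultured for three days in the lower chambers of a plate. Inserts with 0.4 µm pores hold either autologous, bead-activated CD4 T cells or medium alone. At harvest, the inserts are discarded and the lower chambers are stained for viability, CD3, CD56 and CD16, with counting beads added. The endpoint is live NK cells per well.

NK cells will be identified by the conventional CD3−CD56+ gate. That gate becomes unreliable when NK cells are cultured in direct contact with activated T cells, because they can acquire surface CD3 and dim CD4 staining and then be excluded. Such cultures call for a label applied before mixing or for positive NK markers. Here the membrane keeps the populations apart throughout, and only the lower chamber is harvested, so there is no opportunity for transfer by contact.

We will exclude debris, select live singlets, and gate CD3−CD56+ events, placing the CD3 boundary with a fluorescence-minus-one control. CD16 will describe subsets and will not be required for inclusion. The same gates will apply to both conditions, and no tracking dye is needed.

Cells per well will be calculated as (NK events/bead events) × beads added to the whole harvested sample. Replicate wells will be averaged within each donor. We will report each donor's ratio of recovery with T cell inserts to recovery with medium inserts, and compare log counts in a paired analysis.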